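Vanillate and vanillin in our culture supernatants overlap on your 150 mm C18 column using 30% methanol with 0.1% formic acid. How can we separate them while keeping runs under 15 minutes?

I would first lower the methanol to about 20%, keeping the 0.1% formic acid. Both compounds elute fairly early at 30%, and more retention will often resolve them. Assuming a 4.6 mm bore, start at 1 mL/min and 30 °C, and inject each standard alone and then mixed. Vanillic acid normally elutes first.

If that is too slow or still incomplete, try these in order:

- Run a shallow gradient of 15 to 30% methanol over 8 minutes, wash at 80% for 1 minute, and re-equilibrate for 5 minutes. This also clears late medium components.
- Replace the formic acid with 10 to 20 mM ammonium acetate at about pH 5, using 20 to 25% methanol. This is the strongest lever, because vanillic acid (pKa about 4.5) becomes mostly ionised and moves earlier while vanillin stays neutral. Check that vanillate clears the solvent front.
- Try 12 to 15% acetonitrile if you want different selectivity without making a buffer.

Monitor 260 nm for vanillic acid and 310 nm for vanillin, and aim for a resolution of at least 1.5 in spiked spent medium. Keep injections to 5 to 10 µL, and dilute any methanol-quenched samples with water, since a strong sample solvent can broaden the peaks enough to merge them.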